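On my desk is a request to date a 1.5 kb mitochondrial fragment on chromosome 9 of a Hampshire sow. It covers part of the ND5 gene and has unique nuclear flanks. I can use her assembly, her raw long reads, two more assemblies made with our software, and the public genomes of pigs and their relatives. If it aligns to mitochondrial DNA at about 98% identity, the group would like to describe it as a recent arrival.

Before calling it recent, I need to know whether 98% describes the insertion or only this version of it. Certain pig insertions sit near 98% in some assemblies and near 90% in most, and the higher figure makes them look about five times younger. Most shared insertions agree, but I can't tell which kind this is from one copy.

Our other two assemblies won't settle it, because outliers can agree with each other. I'll use the flanks to retrieve the locus from many assemblies built with different pipelines, then align every copy to one mitochondrial genome. If they agree, I can date it normally.

If hers is several points higher, I'll collect her raw reads that run from unique flanks into the fragment. That anchoring keeps out reads from actual mitochondria. Should their consensus be more diverged than her assembly, I'll try dating it first, though that fix isn't established. Should it match, her sequence is real. It still can't set the date alone, since all copies descend from one event. If no reads are suitable, I'll take the lower identity shared by many assemblies.

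Next I'll bracket the age by seeing which related species carry the insertion, remembering that fragmented assemblies can miss it. For the calculation I'll keep alignments over 150 bp. ND5 lies outside the control region, so that exclusion costs me nothing.

If the insertion is at most 10 million years old and above 80% identity, I'll reconstruct the group's ancestral mitochondrial genome. Among sites differing between ancestor and modern sequence, f is the fraction where my fragment has the modern base. The age is (1 − f) times the ancestor's age.

Otherwise I'll divide the Kimura distance by the sum of this segment's mitochondrial rate and the nuclear rate, about 2.2 × 10⁻⁹ per site per year.

Pig estimates often fall outside their brackets, so I'll send both, and I'll start retrieving the other copies today.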